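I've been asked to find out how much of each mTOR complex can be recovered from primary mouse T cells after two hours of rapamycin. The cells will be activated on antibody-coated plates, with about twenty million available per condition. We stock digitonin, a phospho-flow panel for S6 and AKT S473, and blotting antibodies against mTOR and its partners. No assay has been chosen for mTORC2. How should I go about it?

Flow would save cells, but it would mean answering a question about assembly with a measurement made downstream. A phosphosite integrates kinase activity, dephosphorylation and feedback. It needn't track the quantity of complex that holds together in an extract, and the mismatch could run either way.

If I let S473 stand for mTOR-bound Rictor, an unchanged histogram would have me reporting full mTORC2 recovery without ever having measured it.

I know that this inference fails in refed mouse fibroblasts. There, two hours of everolimus leaves phospho-AKT alone yet reduces both Rictor and Raptor in mTOR precipitates, while sapanisertib suppresses phospho-AKT without reducing the interactions. The explanation is open. Rapamycin recruits FKBP12 as everolimus does, so I suspect that Rictor will fall, but T cells need their own test.

I'll therefore precipitate mTOR from digitonin lysates and measure both partners on denaturing blots, where a masked detection epitope is less likely to pass for a missing protein. I'll split cells from each of at least four mice between drug and vehicle, and report partner/mTOR with drug over partner/mTOR with vehicle. An aliquot of each lysate will go to phospho-S6 and phospho-AKT, reported separately. If Rictor drops, I'll check it by pulling down Rictor and probing for mTOR.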